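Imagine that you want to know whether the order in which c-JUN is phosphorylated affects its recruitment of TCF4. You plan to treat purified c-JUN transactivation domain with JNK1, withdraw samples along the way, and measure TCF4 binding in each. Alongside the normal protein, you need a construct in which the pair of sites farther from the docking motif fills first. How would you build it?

Move each pair of sites together with its flanking residues, and keep everything downstream of the docking motif. Put the S63/S73 segment where T91/T93 was, and vice versa.

Why not just slide the motif towards the threonines? Because they don't speed up. In purified c-JUN, the local sequence matters much more than that distance, and the serines win even from the back of the queue. Slide the motif past the serines and you strongly suppress them, but you still haven't made the threonines fast.

Now, not every lab sees the same balance, so before any binding assay, follow both proteins through a JNK1 reaction by NMR. Remember also that rearranging the chain could itself affect TCF4 binding, so compare the unphosphorylated and fully phosphorylated forms as controls.

Then read your curves. If the order goes with position, work on spacing. If it's partway, work on spacing and sequence. If it goes with the segments, take that pair of proteins into your TCF4 experiment, and use the curves to pick your sampling times.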